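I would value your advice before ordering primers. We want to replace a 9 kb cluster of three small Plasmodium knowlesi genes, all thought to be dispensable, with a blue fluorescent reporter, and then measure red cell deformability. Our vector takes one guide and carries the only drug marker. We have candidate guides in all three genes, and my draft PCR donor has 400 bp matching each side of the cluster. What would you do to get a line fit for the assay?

Your vector will do, but I would redraw the donor with 800 bp on each side. Choose the guide closest to the centre of the cluster, which puts both arms around 4.5 kb from the break. P. knowlesi copes with that separation, losing edited survivors only little by little as the gap widens.

Arm length becomes important at that range. Your 400 bp draft would be good for an edit at the cut itself, but near 5 kb it gives meagre, variable returns. With 800 bp you regain a good deal, and something near half of the parasites that regrow should be edited. That estimate comes from one guide at one dispensable locus, so leave some slack in your screen.

After selection and recovery, go straight to cloning. A convincing junction band can come from a culture that still contains many parasites with all three genes, and they would dilute any change in deformability. Genotype the clones for the integrated reporter and for absence of the cluster, and take the confirmed ones into your assay.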